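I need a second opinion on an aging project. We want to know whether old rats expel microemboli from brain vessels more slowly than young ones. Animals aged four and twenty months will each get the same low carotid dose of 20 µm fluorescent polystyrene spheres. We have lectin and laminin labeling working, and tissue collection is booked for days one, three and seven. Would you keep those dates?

Yes, keep them. Collection within hours is needed for small fibrin clots, which rats can clear within a day, but your polystyrene spheres do not degrade. Expect most to be intravascular on days one and three, and roughly half to be leaving or outside by a week, although age may shift this. Exclude failed injections with few or no spheres. Score each sphere as luminal, outside the lumen but within laminin, or beyond laminin. Then calculate proportions for each rat and compare the age groups at each time.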